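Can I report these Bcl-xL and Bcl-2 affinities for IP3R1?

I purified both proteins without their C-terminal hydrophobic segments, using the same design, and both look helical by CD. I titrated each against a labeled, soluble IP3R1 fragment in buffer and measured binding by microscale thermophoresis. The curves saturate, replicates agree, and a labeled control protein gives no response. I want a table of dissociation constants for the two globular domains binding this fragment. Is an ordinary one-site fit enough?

Yes, go ahead with the ordinary fit.

Removing those segments becomes a concern when you ask whether a protein regulates a channel in its membrane. Bcl-xL seems to need its anchor to inhibit IP3R1 there, although purified Bcl-2 does not, so that experiment calls for verified full-length protein. You are measuring globular domains binding a soluble fragment in buffer. There is no membrane for an anchor to enter, and your constructs are exactly the molecules your table describes.

With total labeled fragment R and total titrant L, the fraction bound is:

f = [(R + L + Kd) − √((R + L + Kd)² − 4RL)] / (2R).

Fit your signal as S = S_free + f(S_bound − S_free), letting Kd and both plateaus vary. Inspect the residuals, and make the usual checks for aggregation and sticking to the capillaries. Fit independent titrations separately, then report the mean Kd and its spread, together with the buffer, temperature and residue boundaries. Label the values as solution affinities for that fragment. You do not need any new constructs.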